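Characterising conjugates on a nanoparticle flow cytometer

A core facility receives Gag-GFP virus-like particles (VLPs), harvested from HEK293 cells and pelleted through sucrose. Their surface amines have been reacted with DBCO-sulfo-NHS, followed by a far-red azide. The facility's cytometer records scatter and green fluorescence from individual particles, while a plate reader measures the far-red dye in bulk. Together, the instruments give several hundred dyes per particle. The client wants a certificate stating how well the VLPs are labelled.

The certificate must wait until the dye has been assigned to a population. Extracellular vesicles (EVs) pellet with VLPs and, despite coming from the same cells, can react far more strongly. A minority of EVs can hold nearly all the dye, leaving only about one VLP in twenty detectably labelled. Changing the counting instrument does not remove this problem.

First, confirm that the cytometer detects the smallest particles of interest. Count green events as VLPs and scatter events as the total, giving the EV fraction f = 1 − VLPs/total. Subtract the bulk signal of a control without DBCO, and calculate the mean dyes per particle, M. If EVs held everything, each would carry M/f.

Next comes the decisive comparison. Label EVs from mock-transfected cells at the sample's EV concentration, under identical reaction conditions, and measure their dyes per particle, E. Match the culture history, which can shift uptake about twofold. Estimate dyes per VLP as (M − fE)/(1 − f), propagating replicate errors. When E agrees with M/f, the bulk signal provides no evidence of VLP labelling.

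Because this assumes that mock EVs resemble those in the sample, check it by two-colour microscopy. Count green-only, red-only and double-positive particles, treating peaks more than about 200 nm apart as separate. Certify the number of double positives divided by all green particles. A red-only share near f suggests that almost every EV is labelled, although unlabelled EVs cannot be seen. Compare brightness too, since VLPs that look negative by confocal microscopy may carry tens of dyes.

If both checks point to EVs, advise using them as the carrier or testing genetic display on the VLPs. The size of the imbalance is known from only one production system, so repeat these measurements for other cells or chemistries.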